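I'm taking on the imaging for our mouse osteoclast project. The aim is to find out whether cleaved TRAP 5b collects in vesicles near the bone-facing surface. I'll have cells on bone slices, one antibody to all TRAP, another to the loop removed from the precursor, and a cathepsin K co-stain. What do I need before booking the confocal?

I'm tempted to call anything seen only by the total antibody 5b. But in MDA-MB-231 breast cancer cells, a pair of rabbit antisera gives exactly that pattern with no 5b detectable by blot. Whether osteoclasts and my antibodies behave likewise is unsettled, so I should start with a check in my own material.

The essential thing is a population with precursor and no detectable cleaved TRAP on a reducing blot. Cells early in differentiation are candidates, if the blot agrees. I can't simply trust odanacatib to make one, since cleaved TRAP persists in overexpressing MDA-MB-231 cells after 24 hours at 100 nM.

I'll stain control cells and osteoclasts together with each antibody, keep settings matched, and compare each stain's three-dimensional Pearson correlation with the co-stain. If the control is bright enough to read and only the cells with cleavage show extra vesicles, I'll provisionally say 5b. If the control shows them too, or I can't find one, I'll map total-TRAP vesicles and leave their isoform open.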